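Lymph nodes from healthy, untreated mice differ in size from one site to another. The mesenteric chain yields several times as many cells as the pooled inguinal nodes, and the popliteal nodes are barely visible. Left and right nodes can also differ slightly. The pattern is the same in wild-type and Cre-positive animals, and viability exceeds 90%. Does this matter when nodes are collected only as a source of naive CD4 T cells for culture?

No, this is normal anatomy, and you can carry on collecting as you are. The mesenteric chain is large because it drains the gut, popliteal nodes are tiny in unchallenged mice, and small differences between left and right are expected. Matching patterns across genotypes and viability above 90% give no cause for concern.

For naive CD4 cells, pool the inguinal, axillary, brachial and cervical nodes, adding the mesenteric chain and spleen if you need more. The popliteals are rarely worth the dissection time. Take the same sites from every mouse and use age- and sex-matched animals, ideally at six to twelve weeks. Spleen and nodes together usually give a few million purified naive cells per mouse.

Purification matters more than node size, since the proportions of activated cells and Tregs vary by site. Magnetic negative selection with a naive CD4 kit is adequate for most cultures. Check an aliquot for CD4-positive, CD62L-high, CD44-low, CD25-negative cells, aiming for about 95% purity. Sort on those markers when a few contaminating memory cells or Tregs could distort the result, as in cytokine or Treg induction assays. Plating equal numbers of live purified cells then takes care of differences in starting yield.

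Trim the fat from the mesenteric nodes, as it reduces viability, and mash the tissue gently through a 70 micron strainer into cold buffer containing 2% serum. Keep the cells cold and work promptly, because CD62L is shed during warm handling and can make a good preparation look less naive than it is.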